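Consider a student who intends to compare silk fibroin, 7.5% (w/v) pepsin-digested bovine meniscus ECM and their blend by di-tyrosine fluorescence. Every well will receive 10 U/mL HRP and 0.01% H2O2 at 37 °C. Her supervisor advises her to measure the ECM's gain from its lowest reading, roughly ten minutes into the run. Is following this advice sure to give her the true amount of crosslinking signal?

No. It does expose the later rise, but its accuracy has never been compared with ordinary subtraction, and it discards early crosslinking. Without it, curves can turn negative: this ECM dims for about ten minutes, more deeply with more peroxide, and both starting baselines and no-peroxide controls miss the loss.

She should run ECM alone with both reagents, zero it at the bottom and report the drop separately. She should zero silk and the blend at their first readings, then compare the blend with its components' sum rather than assume they add.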